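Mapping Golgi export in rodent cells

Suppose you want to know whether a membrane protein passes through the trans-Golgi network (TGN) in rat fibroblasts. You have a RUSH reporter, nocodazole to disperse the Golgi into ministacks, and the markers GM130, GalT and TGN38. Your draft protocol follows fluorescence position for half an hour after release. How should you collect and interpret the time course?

The half-hour endpoint is the weak spot. In ministacks of cultured human cells, cargo can seem to halt at the trans-Golgi yet overlap TGN46 later. Laboratories disagree on this, and with rat cells and TGN38 it is a risk to be tested. Later samples are cheap, so run the main chase to 60 minutes at 37 °C.

Express positions on an axis from GM130 (0) to TGN38 (1), noting where GalT lies. To test your cells, release with cycloheximide and fix at 25, 40, 60 and 90 minutes. Measure residual ER and Golgi intensity too, because late images represent only the cargo left behind.

A fluorescence centre cannot distinguish one central pool from two flanking ones. Support any route assignment with immuno-electron microscopy at 25 and 40 minutes, counting cargo gold in each cisterna and the TGN across more than 15 stacks.

An undrained ER or a faint late remnant leaves the route unresolved. Cargo remaining at GalT after ER and cis pools empty calls for matched electron microscopy to test trans-Golgi exit. When substantial cargo passes GalT, do not conclude bypass.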